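The rotating rod is meant to measure how well a rat moves after spinal injury. You time how long it stays on. But some capable rats never try, and their zeros understate recovery. The stopwatch records ability only when something else, willingness, comes with it.

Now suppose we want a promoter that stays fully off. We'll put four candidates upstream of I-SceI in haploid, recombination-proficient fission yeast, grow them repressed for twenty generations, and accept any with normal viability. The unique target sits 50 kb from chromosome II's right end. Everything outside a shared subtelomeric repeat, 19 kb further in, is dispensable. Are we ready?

Notice that our evidence will be a missing response. If that response has its own prerequisite, its absence can reassure us falsely. Leaky cutting is the rat's ability, and a lethal outcome is its willingness. Here that outcome almost never follows, so we could certify a badly leaking promoter as tight.

These cells let the tip go, chew back to the repeat, and recombine to get a new end. They survive, and the target is gone for good.

So change the readout first. Put a marker beyond the target, grow without selecting for it, and replica-plate colonies to count losses. Because leakage is our question, take the background from a strain with inactive enzyme. Confirm losses by PCR, and use an induced culture to check that they track directly measured cutting.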